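When is identical treatment unfair? Fruit fly nerves normally release extra transmitter if muscle receptors are partly blocked. Some mutants fail to do so in the customary low-calcium solution but, for unknown reasons, manage at natural calcium levels. The routine test makes their missing gene look indispensable.

Likewise, new RNA-making enzymes are often screened in a mildly alkaline buffer devised for an old favourite. Those that prefer mild acidity look feeble and may be discarded. In both cases, an inherited setting suits some candidates and hides what others can do.

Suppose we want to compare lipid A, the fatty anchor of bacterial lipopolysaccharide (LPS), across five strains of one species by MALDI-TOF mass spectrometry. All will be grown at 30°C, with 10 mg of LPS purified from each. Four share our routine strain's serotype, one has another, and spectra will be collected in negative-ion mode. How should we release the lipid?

Here too, unlike candidates must pass through a step with a customary setting, and any that it suits poorly will be underrated. The counterpart of the buffer is an hour at 100°C in 1% acetic acid and 1% SDS detergent. LPS that resists will yield a small, possibly unrepresentative fraction of its lipid. The spectrum can still look clean, because intact LPS barely registers.

Even within a species, a strain can need about four times the acid, detergent and time, probably because its core sugars differ. Evidence is sparse, so a new serotype is only a warning. Treat a little of each new strain's LPS beside one known to cleave, and check on a silver-stained gel that its ladder of bands disappears. If it persists, raise acid and SDS to 2%, then 4%, sampling hourly for four hours. Since excess treatment damages the lipid, use the mildest conditions that work. After escalating, confirm the spectrum with an independent preparation heated in 1 M acetic acid at 100°C for 1.5 to 4 hours.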